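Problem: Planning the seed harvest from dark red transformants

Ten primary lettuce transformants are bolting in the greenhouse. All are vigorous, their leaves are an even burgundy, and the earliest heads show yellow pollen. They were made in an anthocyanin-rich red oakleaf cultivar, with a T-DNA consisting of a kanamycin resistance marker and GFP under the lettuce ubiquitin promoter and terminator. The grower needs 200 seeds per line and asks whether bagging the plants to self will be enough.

Leaf color warns of poor seed set in transgenic lettuce when it reflects strong RUBY expression. Plants made uniformly deep red by RUBY under the lettuce ubiquitin promoter can look healthy and shed yellow pollen, yet give only about 0–50 selfed seeds, apparently because they are male sterile. Those plants need wild-type pollen from their first flowers.

This T-DNA contains no RUBY. The burgundy is the cultivar's own anthocyanin, and sharing a promoter with the troublesome cassette is no reason to expect sterility with GFP. Selfing is the right approach.

Action: Cover each flowering stalk with a labeled, breathable bag and let the plant pollinate itself. Collect seed as the heads ripen, beginning about two weeks after flowering, and keep the lines separate. Dry and clean it, then count the filled seed as you would for any plant from tissue culture. A healthy lettuce commonly yields a thousand seeds or more, so 200 is a reasonable target. There is no need to raise pollen donors or change the construct.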